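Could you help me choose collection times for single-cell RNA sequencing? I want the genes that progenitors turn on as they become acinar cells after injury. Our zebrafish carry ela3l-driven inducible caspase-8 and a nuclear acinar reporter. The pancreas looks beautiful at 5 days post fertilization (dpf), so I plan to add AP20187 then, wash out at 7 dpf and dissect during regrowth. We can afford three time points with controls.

Your drug window falls while the acinar pancreas is still proliferating rapidly. Expect several percent of the tissue to remain, probably because immature cells turn on ela3l after washout. They will soon multiply and could swamp the handful of candidate progenitors, so your trajectory might describe survivors finishing development. Fix this before buying libraries.

1. Move treatment to 7–9 dpf, using 5 µM AP20187. Proliferation has normally subsided by then, and loss is virtually complete. If your temperature or feeding is unusual, locate the decline with 48-hour EdU labeling of untreated larvae at successive ages, and try ablating on either side of it. This window is not a proven optimum.
2. Run an imaging pilot at 0, 2, 4, 6 and 8 days after washout, with EdU for the 48 hours before each collection. Express treated volume as a fraction of age-matched control volume.
3. Decide whether ablation worked from days 2–4, once dying tissue has had time to clear. Day 8 looks much the same under either schedule. Count nuclei so that fluorescent debris does not mislead you, and verify loss with ela3l and trypsin qPCR.
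4. Proceed only if cells positive for both the reporter and EdU are nearly absent through day 4. Otherwise, delay treatment further. Extra drug does nothing to a cell that has yet to express the transgene.
5. Cross in a ptf1a reporter. About half a dozen ptf1a-positive, ela3l-negative cells should persist in each pancreatic head. Sorting on ela3l alone would discard them, and you will need to pool many larvae.
6. Sequence at days 2, 4 and 6, with age-matched controls, if the pilot shows the expected four-day stall followed by accelerating recovery.

Treat the resulting trajectory as a hypothesis. Both the progenitor role of those cells and the explanation for early escape still await permanent lineage tracing.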